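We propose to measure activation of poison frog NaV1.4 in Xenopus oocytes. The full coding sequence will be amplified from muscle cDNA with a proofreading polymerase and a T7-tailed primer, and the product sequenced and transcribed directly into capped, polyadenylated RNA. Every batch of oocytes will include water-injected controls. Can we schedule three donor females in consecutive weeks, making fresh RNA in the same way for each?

Endogenous oocyte currents are the usual objection, and the water-injected controls cover them.

Repeatedly copying a long channel gene also raises the question of whether each week's material will be the same. Such genes can suffer deletions in E. coli, probably because cells with damaged plasmids outgrow the others. Poison frog NaV1.4 can do so even after standard codon optimization, and the known remedy is resynthesis as far from the native DNA sequence as the protein allows. Had that threatened these batches, the schedule would have needed room for a new gene.

However, that problem requires propagation in bacteria, and this template goes from PCR straight to transcription. No culture exists in which a deleted plasmid could take over. Keep the native sequence, prepare the RNA as described, and book the three weeks.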